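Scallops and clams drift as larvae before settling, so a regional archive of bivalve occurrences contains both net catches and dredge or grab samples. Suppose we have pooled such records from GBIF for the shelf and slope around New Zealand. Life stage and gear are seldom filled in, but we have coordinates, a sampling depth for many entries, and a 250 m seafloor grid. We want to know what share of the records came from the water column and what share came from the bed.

A hasty answer, reached by discarding entries deeper than the grid, could greatly overstate the water-column share. The way the numbers arise shows why.

Let the true bottom depth be B and the sampler's height above it be h. The archive reports B − h + e, where e is recording error. The grid gives B + g, where g includes cell averaging and misplaced coordinates. With depths positive downward, their difference is

d = sampling depth − grid depth = e − g − h.

For a net high above the bed, h overwhelms the errors. For a grab, h is zero, so error alone sets the sign. Those errors need not be symmetric, shelf surveys may dominate, and all species in one grab fail together. A forecast from symmetric errors and a guessed benthic share can therefore be less than half the real loss. Plan on about half of the entries with depths failing, chiefly on the shelf, with perhaps a twentieth of the remainder benthic.

The procedure follows from this.

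Begin with a test that small errors rarely trigger. Split the area at 500 m and exclude deeper reports located on the shallow side. Expect far less than 1% to fail. Because this test is blind within zones, state its result apart from the grid test.

Entries lacking depth have no d, so zone them by location and keep them, flagged, for richness and coverage.

Next, let t reflect reported depth accuracy. Then d < −t means planktonic, |d| ≤ t means benthic, and d > t means below the seafloor. Store the last class outside the habitat split, and count coastal entries without grid values separately.

This explanation is plausible but untested, and experience elsewhere is mixed, so measure the loss on a random sample first. Map the flags and group them by source, station, decade, and zone. Small d points to resolution, and large or constant d to metadata. Report the effect of varying t, which may recover little. Lastly, check the labels of known settled adults, since d measures position and says nothing about ecology.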